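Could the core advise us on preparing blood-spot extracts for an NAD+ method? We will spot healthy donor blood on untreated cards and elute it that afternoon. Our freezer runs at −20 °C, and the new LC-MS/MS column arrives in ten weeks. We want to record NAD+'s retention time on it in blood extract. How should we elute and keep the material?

Most people would worry about NAD+ decaying on the cards, but same-afternoon elution leaves little time for that.

Your plan does resemble a risky one, since an extract will sit for weeks with its components free to react. That shifts the amounts of reactants and products, and misleads whenever an amount is the answer. NAD+, though it falls on cards, can increase about 1.5- to 2.7-fold in frozen water eluates, probably through surviving enzymes. High readings from these cannot exclude deficiency, so quantitative work needs 67% acetonitrile before storage, or guanidinium-coated cards.

You, however, want only a retention time. Newly formed NAD+ is the same molecule and leaves the column at the same moment, so your peak may grow without moving. Elute in water, freeze at −20 °C, and remove protein as usual before injection.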